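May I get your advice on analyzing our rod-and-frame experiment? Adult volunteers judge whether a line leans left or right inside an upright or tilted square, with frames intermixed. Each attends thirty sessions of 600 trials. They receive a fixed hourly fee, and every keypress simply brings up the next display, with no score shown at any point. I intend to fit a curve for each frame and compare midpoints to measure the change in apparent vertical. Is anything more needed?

Your plan is sound. Lengthy testing teaches observers to offset an illusion when rewards or feedback favor physically correct answers, and then the reward boundary should follow their estimated perceptual bias. Your volunteers get a flat fee and no feedback, so that incentive is absent.

For each person and frame, fit a cumulative normal with a lapse rate to rightward responses against line angle. Subtract the upright frame's midpoint from each tilted frame's midpoint, which removes any shared key preference. Report the mean differences with confidence intervals across volunteers.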